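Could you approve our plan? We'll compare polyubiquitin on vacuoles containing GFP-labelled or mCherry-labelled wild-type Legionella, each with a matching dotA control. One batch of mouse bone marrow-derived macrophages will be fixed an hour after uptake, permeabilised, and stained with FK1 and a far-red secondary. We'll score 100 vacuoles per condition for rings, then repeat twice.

Ring counting asks whether an edge stands out from its surroundings, and it undercounts when those surroundings stain strongly. Since FK1 also sees cytosolic polyubiquitin, a host with bright cytosol can look like a poor recruiter. Experience with U937 cells varies between labs, so anyone using them should check for this.

All your vacuoles, however, will be in mouse marrow macrophages. These have little cytosolic staining, and your two groups share that dim background. Intact scoring works in these cells, typically giving 65–80% positive wild-type vacuoles, so there's no call to isolate vacuoles from a postnuclear supernatant.

Run it as written. Confirm from the slides you've already planned that wild type and dotA are distinct, set the threshold on dotA, and score the intact cells.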